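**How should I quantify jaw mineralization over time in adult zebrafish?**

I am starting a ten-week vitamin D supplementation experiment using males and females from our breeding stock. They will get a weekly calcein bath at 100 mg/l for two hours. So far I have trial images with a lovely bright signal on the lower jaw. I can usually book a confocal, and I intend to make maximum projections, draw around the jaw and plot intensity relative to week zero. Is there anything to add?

**Best answer**

Remove the skin from your stacks before projecting them. Each side of the adult jaw has a disc and a row of breeding tubercles, and calcein leaks into their dead, keratinized cap cells. A patch can shed and go dark within a day, particularly after spawning, then become stainable again 7–14 days later. Your plot could show losses and recoveries while the bone stays unchanged. Normalizing to week zero cannot remove a contribution that keeps varying.

At each session, do the following both before and after staining:

1. Lay the anesthetized fish belly up and chart its tubercles by reflected light and fluorescence. A side view reveals the protruding cones. Inspect females too.
2. Scan from the skin into the dentary with fixed settings and a pinhole of about one Airy unit. Include a reflection channel to find the surface.
3. In orthogonal slices, separate the shallow hollow cones from the bone beneath. Set this boundary afresh for each stack, since skin thickness varies and brightness does not identify bone.
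4. Mask the epidermis, then project. Choose a bone region by landmarks, ideally clear of tubercles because they may shade it.
5. Work out F = (mean bone − mean background) / mean fluorescent reference. The rise in F across the bath estimates uptake.

If you must use widefield instead, omit every position that ever bears tubercles, even dark ones, plus a border covering their glow. Keep background regions outside that border.

Log spawning dates and plot tubercle fluorescence separately. Suspect contamination if your bone curve follows it, falls suddenly on one side, or rebounds over a week or two.

How much of the total signal comes from tubercles has not been established, and the shedding timing rests on limited observation. Compare masked and unmasked values in your trial fish, locate the label in endpoint cryosections, and validate the corrected measure by micro-CT or histology.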